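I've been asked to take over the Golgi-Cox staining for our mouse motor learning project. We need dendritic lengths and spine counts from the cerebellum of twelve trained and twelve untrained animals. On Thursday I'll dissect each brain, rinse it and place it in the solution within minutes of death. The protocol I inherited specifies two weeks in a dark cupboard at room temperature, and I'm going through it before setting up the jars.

Is the cupboard all right? I'd use a month in ice water for unfixed brain coming out of a freezer, because thawed tissue digests itself quickly when warm. Mine goes from animal to stain in minutes, with no freezing or thawing, which is exactly what the standard protocol was designed for. Cold has no established advantage here, and it could leave unfilled the distal dendrites I need to measure. I'll keep the two weeks at room temperature, process both groups together and check the filling on a spare piece as usual.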